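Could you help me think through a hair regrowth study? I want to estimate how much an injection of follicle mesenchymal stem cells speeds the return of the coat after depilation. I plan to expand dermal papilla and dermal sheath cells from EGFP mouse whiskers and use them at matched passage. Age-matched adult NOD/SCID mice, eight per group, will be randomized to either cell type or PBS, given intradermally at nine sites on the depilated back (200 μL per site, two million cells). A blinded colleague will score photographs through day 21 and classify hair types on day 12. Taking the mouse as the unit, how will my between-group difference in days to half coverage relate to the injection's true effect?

Depilation pushes resting follicles into a fairly synchronized growth phase, so even untreated mice regrow their coats, with hair emerging at roughly ten days and filling in over the following week. Dermal papilla and sheath cells signal to the follicle epithelium, and any benefit should appear as a forward shift in that timetable. Your PBS group receives the same needle injury and skin distension, so the comparison isolates what the cells add.

I would check whether the starting hair cycle stage could distort this, since adult mice of the same age can have patches in different phases. To create a bias, though, one phase would have to be systematically assigned to one treatment, and randomization prevents that. It simply contributes to the scatter between mice. Blinding protects the scoring, and 21 days should be long enough for essentially all animals to reach half coverage.

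Your difference in mean days to half coverage should therefore be an unbiased estimate of the true effect of each cell injection relative to PBS in these mice, falling above or below it by chance. The mouse is the right unit, with its nine sites contributing one outcome. With eight per group, the standard error of a difference is half the between-mouse standard deviation. If that deviation were roughly two days, your 95% confidence interval would extend about two days either side of the estimate.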